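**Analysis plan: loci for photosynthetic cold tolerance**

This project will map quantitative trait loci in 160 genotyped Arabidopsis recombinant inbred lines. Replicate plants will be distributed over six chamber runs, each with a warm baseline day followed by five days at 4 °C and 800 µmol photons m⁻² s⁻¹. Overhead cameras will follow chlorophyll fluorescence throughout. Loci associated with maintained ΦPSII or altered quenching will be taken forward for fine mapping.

Daytime measurements will be fixed at 60-minute intervals before any mapping data are collected. Faster imaging would give smoother curves, but its saturating pulses can appreciably impair chilled plants at a negligible photon dose. We could then map sensitivity to pulsing, which no later model could separate from cold tolerance. Dark relaxation will last two minutes, because extending it may also stress the plants.

As the safe interval is uncertain, both parents and a subset of lines will first undergo the full schedule alongside matched plants pulsed only before dawn. A deficit in daily Fv/Fm or in a single closing ΦPSII comparison will trigger a longer interval for all runs.

Traits will be daily means of ΦPSII = (Fm′ − F′)/Fm′ and NPQ = Fm/Fm′ − 1, using that morning's Fm. Both parents will appear in every run, and a mixed model will estimate variance due to line and run. Run-adjusted line values will enter genome scans with permutation thresholds. Loci for traits dominated by run will be treated as unreliable until independently confirmed.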